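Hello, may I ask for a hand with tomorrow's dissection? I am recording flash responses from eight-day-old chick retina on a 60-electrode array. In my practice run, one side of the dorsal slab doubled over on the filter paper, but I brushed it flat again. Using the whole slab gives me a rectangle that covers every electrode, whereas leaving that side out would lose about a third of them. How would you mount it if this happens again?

Give up those electrodes. A fold can leave an injury after it is smoothed out, and in chick retina both injuries and corners tend to set off spreading depression, a wave that can suppress the entire piece.

Use only the part that stayed flat throughout. In high-magnesium Ringer, trim it to an oval about 2–3 mm across, or less if necessary, leaving no points or notches. Keep the edge curved when removing forceps marks. This is experience rather than a measured comparison, so watch for a travelling milky front and verify that flash responses remain steady.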